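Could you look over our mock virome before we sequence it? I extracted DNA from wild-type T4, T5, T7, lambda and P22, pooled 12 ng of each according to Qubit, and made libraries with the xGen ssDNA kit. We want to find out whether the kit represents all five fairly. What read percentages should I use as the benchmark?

Use about 43% for T4 and 14% for each other phage. Qubit seems to underestimate T4's glucosylated, hydroxymethylated DNA roughly threefold, so your pool is nearer 3:1:1:1:1, making T4 three parts in seven. Your kit's single-stranded ligation retains this DNA reasonably well, typically yielding two to three and a half times its nominal share. It is multiple displacement amplification that loses it badly.

The factor is approximate, so measure clean stocks by absorbance too, and replace 3 with T4's absorbance-to-Qubit ratio divided by the others' typical ratio. Benchmarking against 20% would unfairly blame the kit.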